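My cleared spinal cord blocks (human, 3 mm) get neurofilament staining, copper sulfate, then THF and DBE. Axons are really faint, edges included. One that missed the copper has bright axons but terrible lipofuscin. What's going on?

Copper after staining is the likeliest culprit. Thin sections usually tolerate that order, but cleared blocks can lose the labelling along with the lipofuscin, probably because copper acts on the bound dye. Faint edges argue against poor penetration, and your bright block suggests the antibody and solvents are fine, provided it shared the same batches.

I'd change these things:

- Move the copper before blocking and antibodies, after any bleaching. Use 10 mM in 50 mM ammonium acetate, pH 5, for three hours in the dark, then wash in PBS twice for an hour and overnight. The lipofuscin should stay dim through weeks of staining and clearing.
- If it only works after staining, try a low dose, around 0.5 to 1 mM, on a spare piece, wash thoroughly before THF and expect some loss.
- Put neurofilament in 647 or, if your microscope allows, 750, where lipofuscin is weaker.

Results vary between labs, so cut adjacent thick slices from one block and compare copper before staining, copper after and no copper. Image at identical settings before and after clearing, which shows when the signal goes and whether the lipofuscin returns. If even the untreated slice fades, test the THF and DBE for peroxides.

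If no dose works, omit copper and record an unstained 488 channel to mask the granules. Your faint blocks may be recoverable, though washing alone is unlikely to do it. Take one back through THF to buffer, wash overnight in 10 mM EDTA and restain without repeating the copper.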